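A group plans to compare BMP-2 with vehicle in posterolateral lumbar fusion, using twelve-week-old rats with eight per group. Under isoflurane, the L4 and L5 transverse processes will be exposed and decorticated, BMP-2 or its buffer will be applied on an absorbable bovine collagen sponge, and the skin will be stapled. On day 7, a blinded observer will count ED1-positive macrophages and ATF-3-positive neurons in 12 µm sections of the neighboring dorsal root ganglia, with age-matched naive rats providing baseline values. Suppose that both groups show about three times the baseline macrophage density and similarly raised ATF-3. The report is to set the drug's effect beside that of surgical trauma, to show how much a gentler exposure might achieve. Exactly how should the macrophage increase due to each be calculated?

The natural calculation is BMP-2 minus vehicle for the drug, and vehicle minus naive for surgery. Each holds only if the groups differ by just the thing named.

For the drug, that is satisfied. Both groups receive the same anesthesia, exposure, decortication, sponge and staples, and counting is blinded. If naive density is N, your result is about 3N − 3N = 0. With eight rats per group, that means no detected added effect on day 7, rather than proof of none.

The second subtraction gives 3N − N = 2N, but calling it surgical trauma assumes that the vehicle treatment is inert. Age is matched, and brief isoflurane or skin staples are unlikely to triple ganglion macrophages a week later. The sponge is harder to dismiss. It is foreign, bovine protein, soaked in buffer and being resorbed by inflammatory cells close to the ganglia when you sample. Its routine use as a carrier doesn't establish that it leaves nearby rat nerve tissue unaffected.

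Raised ATF-3 might seem to settle this in favor of trauma, since the exposure can injure the dorsal rami supplying the back muscles. That is plausible, but ATF-3 marks neuronal stress or injury without identifying the cause, and local inflammation or pressure from an implant could contribute. The similarity of your two groups cannot help, because both contain the sponge.

I would therefore add one concurrent group with identical exposure, decortication and closure, but no sponge or buffer. Using one mean density per rat, calculate the drug effect as BMP-2 minus vehicle, the carrier effect as vehicle minus surgery alone, and the surgical effect as surgery alone minus naive, each with a confidence interval. Only the last indicates what gentler exposure might save, and it is a rough upper limit because decortication would still be needed.

Until you have that group, report approximately zero for BMP-2 and 2N, a 200% increase, for surgery plus buffer-soaked sponge together. I expect surgery to account for a real part of it, and the sponge's contribution is only a risk, but I am sure these three groups cannot separate the two.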